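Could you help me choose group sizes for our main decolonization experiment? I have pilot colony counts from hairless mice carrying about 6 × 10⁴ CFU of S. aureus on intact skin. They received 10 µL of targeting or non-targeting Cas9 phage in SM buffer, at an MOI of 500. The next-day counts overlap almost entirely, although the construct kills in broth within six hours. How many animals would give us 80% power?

Those counts arise from a chain of events in which phage injects DNA, the cell produces Cas9 and its guide, and chromosome cutting kills it. Your droplets probably dried about 15 minutes into that hours-long process, stalling expression. Powering on this pilot could spend many mice chasing an effect the vehicle suppressed.

First, repeat the pilot in hydrogel. Verify that a sterile, water-based gel is harmless to phage and bacteria, then combine 40 µL with 10 µL of stock at 3 × 10⁹ particles/mL per site. Cover the whole patch and check that it remains damp for six hours, increasing the gel in every group if necessary. Include phage-free gel and both phages in each vehicle, since the benefit is not established across strains.

Then take the standard deviation, s, of log₁₀ CFU within the gel groups. Choose the smallest worthwhile difference, d, between non-targeting and targeting means. For 80% power at a two-sided 5% level, you need roughly 16s²/d² mice per group, plus one or two if that number is small.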